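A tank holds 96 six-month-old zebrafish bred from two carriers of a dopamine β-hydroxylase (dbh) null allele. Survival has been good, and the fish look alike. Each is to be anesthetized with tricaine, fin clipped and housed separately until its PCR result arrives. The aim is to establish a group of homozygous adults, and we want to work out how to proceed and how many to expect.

Each offspring receives the null allele from each parent with probability 1/2, making it homozygous with probability 1/4. Homozygotes reach adulthood normally, so N = 96 gives N/4 = 24, with standard deviation √(3N/16), or about 4.

A genotype becomes known only after anesthesia. The expected living yield is therefore 24s, where s is the fraction of homozygotes surviving the bath. At the routine 0.16 mg/ml they often die, whereas at 0.08 mg/ml they survive.

Could we start high and adjust? The first three fish include no homozygote with probability (3/4)³, about 40 percent, so early recoveries prove little. The eventual warning would also cost a wanted animal. Hence every fish must receive 0.08 mg/ml from the outset.

Stock volume equals target concentration times bath volume divided by stock concentration: 0.08 × 150 / 4 = 3 ml of buffered 4 mg/ml stock, plus 147 ml of system water. Clip each fish once it is unresponsive but breathing regularly, then recover it immediately.

Exact values of s are unknown, so check yours by genotyping the dead as well. Mating sometimes causes further homozygote deaths, which favors keeping heterozygous breeding stock.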